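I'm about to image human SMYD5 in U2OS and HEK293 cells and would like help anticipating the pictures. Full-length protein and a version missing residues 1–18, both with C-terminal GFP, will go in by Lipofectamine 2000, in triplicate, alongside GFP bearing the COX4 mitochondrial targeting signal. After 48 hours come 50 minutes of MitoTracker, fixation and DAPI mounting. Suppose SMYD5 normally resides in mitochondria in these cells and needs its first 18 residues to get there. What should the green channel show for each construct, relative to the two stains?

Let's draw the fusion with residues 1–18 at the front and GFP at the back. GFP mapping of mitochondrial import was established on proteins with N-terminal presequences. It relies on that end being free, on the cargo unfolding for import, and on no essential signal being masked at the other end. Under our supposition SMYD5 fits reasonably well, and COX4-GFP checks that these cells can import GFP.

Could the tag still redirect it? GFP has no mitochondrial signal and sits away from the required residues, so it would have to block import indirectly, which is unlikely. Both SMYD5 constructs also carry the same tag, so a difference between them points to the deletion. Strong expression at 48 hours could leave some protein outside mitochondria, but that should add haze mainly in the brightest cells, so we favour moderate expressers.

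We also need MitoTracker to survive fixation and be distinct from GFP. A fixable version such as Red CMXRos or Deep Red does both.

We therefore expect full-length SMYD5-GFP to form threads and puncta that overlap MitoTracker, appearing yellow in a red–green merge and largely sparing the DAPI-stained nucleus. COX4-GFP should look much the same, perhaps cleaner. The deletion should give diffuse cytoplasmic green with no enrichment on the still-visible mitochondrial network. It may also overlap DAPI, although at roughly 70 kDa it would enter nuclei only slowly without active import. The decisive change is the loss of MitoTracker colocalisation.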